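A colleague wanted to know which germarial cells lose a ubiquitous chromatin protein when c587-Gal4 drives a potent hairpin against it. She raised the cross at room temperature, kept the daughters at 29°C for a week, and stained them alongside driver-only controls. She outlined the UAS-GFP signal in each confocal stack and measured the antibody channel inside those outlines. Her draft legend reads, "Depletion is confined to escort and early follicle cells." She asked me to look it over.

These images arise from two separate outputs of Gal4. GFP has to accumulate before anyone can see it, whereas a small amount of hairpin may be enough for silencing. The antibody channel can also carry the effects of larval life, when c587 is active in most somatic precursors. Cap cells can therefore lack both visible GFP and the target, and on her schedule their staining may be essentially gone. Even rearing at 18°C would not reliably protect them.

Her outlines excluded the cells that could disprove "confined." I recommended measuring cap cells first, located by position and shape, ideally with PZ1444 in a repeat cross. The fraction remaining is (knockdown signal − background) / (control signal − background). She must compare cap cells with control cap cells, since they may normally be dimmer than escort cells. Germ cells provide the staining reference.

A second hairpin and a pre-shift stain would check specificity and timing. Cap cell loss is documented for only a few targets, so her own measurements should decide which cells the legend lists.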